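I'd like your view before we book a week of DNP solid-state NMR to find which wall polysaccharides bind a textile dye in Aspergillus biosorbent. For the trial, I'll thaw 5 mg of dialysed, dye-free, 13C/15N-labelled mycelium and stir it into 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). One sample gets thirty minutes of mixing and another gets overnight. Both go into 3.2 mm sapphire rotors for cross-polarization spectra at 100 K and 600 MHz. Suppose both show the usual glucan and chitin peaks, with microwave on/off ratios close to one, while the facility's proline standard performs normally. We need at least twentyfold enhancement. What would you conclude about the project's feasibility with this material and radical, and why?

An on/off ratio near one means that almost no extra polarization reaches the wall carbohydrates. Proline performs normally, so the microwaves and probe are unlikely culprits. The usual glucan and chitin peaks show that labelling and cross-polarization are adequate, although those peaks would appear without any radical.

Why might the same recipe work for proline and fail here? Proline dissolves, so every molecule freezes in a glass with AMUPol nearby. Mycelium is a mat of insoluble hyphae with dense walls and sometimes water-repellent surfaces. Polarization spreads only a short distance through protons before relaxing. Stirring can therefore coat the clumps with radical while leaving their interiors, which supply most of your signal, unenhanced.

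The overnight sample seems to argue against poor access, but extra time need not open a clump that remains badly wetted. Both samples received the same gentle handling, so they could share one preparation fault.

Chemical destruction of the radical is also possible, since cells reduce nitroxides. However, dialysis should have removed much of the small reductant pool, and complete loss within thirty minutes makes that explanation less attractive. Retained water could spoil the glass, but 5 mg of material would dilute 50 µL only modestly. Pigment and the high field could lower enhancement, though I would not expect them to abolish it in ordinary mycelium. There is no dye present to blame.

My reading is that the trial probably failed to deliver radical to the walls, and that the project remains feasible with AMUPol. Hand-grind a new portion in the same radical solution in a small chilled mortar for ten to fifteen minutes, then pack and freeze it promptly. Check that the carbohydrate shifts are preserved, and book the week only once those peaks show twentyfold enhancement. I am fairly confident that grinding will help substantially, and moderately confident that it will clear your threshold, but that remains a forecast until measured.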